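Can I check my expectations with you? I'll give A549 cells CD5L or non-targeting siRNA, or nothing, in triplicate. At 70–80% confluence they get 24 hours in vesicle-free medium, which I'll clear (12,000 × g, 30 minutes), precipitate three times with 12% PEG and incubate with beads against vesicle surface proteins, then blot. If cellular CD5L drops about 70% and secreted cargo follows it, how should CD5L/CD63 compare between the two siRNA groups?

Debris deserves a quick calculation. If roughly 3% of five million cells die, they contain about 30 µg of protein, against perhaps a microgram in vesicles. However, your spin removes large fragments, and affinity capture should discard most remaining material. Any surviving debris would also carry the knockdown, so hiding a 70% drop would require substantially more contamination in that group. Similar viability and a calnexin-negative preparation would make this unlikely.

The beads could saturate, since you might harvest roughly 10⁹–10¹⁰ vesicles, comparable to an aliquot's capacity. That would cap CD5L and CD63 together, obscuring vesicle yield while largely preserving their ratio.

If the medium contains depleted serum, bovine CD5L could also precipitate with PEG and add a constant background. To raise a ratio of 0.3 to 0.5, it would need to equal 40% of the true control signal. That requires both antibody cross-reactivity and retention through bead washing, so it is unlikely to dominate, and a processed medium blank would show it.

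Expect CD5L/CD63 in the knockdown to be about 0.3 times the non-targeting value, with untreated cells close to the non-targeting group. This assumes that CD63 per vesicle is unchanged and both bands are within the blot's linear range.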